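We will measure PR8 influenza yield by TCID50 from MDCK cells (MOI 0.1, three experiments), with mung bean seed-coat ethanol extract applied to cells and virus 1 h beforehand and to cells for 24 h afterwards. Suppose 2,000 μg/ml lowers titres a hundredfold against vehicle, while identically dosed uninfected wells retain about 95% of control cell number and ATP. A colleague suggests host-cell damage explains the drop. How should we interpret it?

A TCID50 assay responds to infectious virus in the harvested medium, so I ask what could remove 99% of it. If host damage were responsible, I would expect substantial cell loss or metabolic failure at that dose. Instead, matched wells retain about 95% of both cell number and ATP. A coloured, polyphenol-rich extract can interfere with luminescence, but that would usually lower the signal, and the cell count agrees independently. Infected cells could be somewhat more sensitive, yet nothing here suggests damage on the scale required.

Could extract carried into the titration hide virus? The first dilutions will contain appreciable amounts, but the endpoint is what counts. If treated samples still reach endpoints around a thousandfold to ten-thousandfold dilution, only 2 to 0.2 μg/ml remains. That is unlikely to explain the drop. It would matter mainly if treated titres sat near the detection limit, in which case I would spike extract into control supernatant just before titrating.

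I also consider where the extract acts. Seed-coat polyphenols can bind proteins, so they might inactivate or aggregate virions, block attachment, or inhibit any trypsin supplied for multicycle growth. Because both virus and cells are pretreated and the extract stays for 24 hours, this design cannot separate those routes from an intracellular effect. They would all truly lower infectious yield, although trypsin inhibition would be of narrower relevance.

I would interpret the result as a real, roughly two-log reduction in infectious PR8 yield at a concentration that is not appreciably cytotoxic over this exposure. The controls argue strongly against your colleague's explanation. I would report it as antiviral activity in culture at a high extract dose, with the mechanism open, and follow with a dose response and separate virus-only, cell-only and post-entry treatments, including a trypsin activity check.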